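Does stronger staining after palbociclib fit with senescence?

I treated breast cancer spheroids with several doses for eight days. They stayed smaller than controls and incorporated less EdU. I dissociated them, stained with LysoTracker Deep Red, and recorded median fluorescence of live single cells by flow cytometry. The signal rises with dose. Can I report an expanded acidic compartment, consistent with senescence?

A cytometer measures the dye held in each cell's acidic compartments as that cell passes the laser. Your median therefore describes a typical living cell, however many cells the spheroid contained.

The interpretation would differ for total Deep Red fluorescence from intact spheroids after a few days of treatment. There the dye marks the living outer layers, and the total mainly follows the amount of viable tissue. It falls with dose because smaller size outweighs any slight brightening from arrest.

You stained dissociated cells and measured them individually, so tissue amount does not enter your number. Go ahead with the usual reading. Subtract the background from matched unstained cells at each dose, since senescent cells can be more autofluorescent, then divide by the corrected vehicle median. Keep cell density, staining time and instrument settings constant, and compare independent cultures.

Report increased acidic-compartment staining per cell, consistent with senescence given the reduced EdU incorporation. To establish senescence itself, add another marker, such as lamin B1 loss, and check that arrest persists after washout.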